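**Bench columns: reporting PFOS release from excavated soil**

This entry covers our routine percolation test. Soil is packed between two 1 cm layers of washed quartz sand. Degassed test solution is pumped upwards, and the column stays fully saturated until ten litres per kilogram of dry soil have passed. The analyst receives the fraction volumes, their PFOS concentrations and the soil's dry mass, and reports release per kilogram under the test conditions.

1. Keep the sand layers as specified. Sand delays PFOS strongly when it drains and develops air-water interfaces, but these columns stay saturated, and quartz itself sorbs little.
2. Multiply each fraction's concentration by its volume and add the products, because the eluate here represents what the soil released.
3. Divide by dry soil mass so that samples can be compared. No correction for interfacial storage in the sand is needed.
4. Label the result as release under saturated flow, because unsaturated soil in the field can release PFOS more slowly.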